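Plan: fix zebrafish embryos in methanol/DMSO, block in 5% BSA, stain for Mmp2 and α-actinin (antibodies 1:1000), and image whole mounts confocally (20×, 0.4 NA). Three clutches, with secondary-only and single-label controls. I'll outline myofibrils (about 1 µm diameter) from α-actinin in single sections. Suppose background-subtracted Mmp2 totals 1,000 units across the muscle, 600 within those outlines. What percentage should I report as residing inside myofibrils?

The 0.4 NA objective is the limiting detail. With green emission, lateral resolution is roughly 0.7 to 0.8 µm, already close to the width of a myofibril. The optical section is roughly 5 to 8 µm thick even with a well-set pinhole, and imaging deep into a whole mount can make that worse.

Would that blur change the percentage much? It might not if the structures were large and well separated, but these are 1 µm fibrils packed beside sarcoplasm, sarcoplasmic reticulum and cell membranes. Each outline collects light from a column several fibril diameters deep. Mmp2 above, below or immediately beside a fibril will therefore be counted as inside it, while some truly internal signal will spill out. If the outlines cover 60% of the muscle area, Mmp2 lying entirely between fibrils could blur into a nearly even signal and give about 600 of the 1,000 units.

The controls do not resolve this. Secondary-only samples check nonspecific secondary binding, and single labels check bleed-through. Three clutches would reproduce the same blur three times.

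No percentage residing inside myofibrils can be reported from these images. The supported statement is that 60% of the Mmp2 fluorescence fell within α-actinin-defined outlines at this resolution, given alongside the fraction of muscle area those outlines occupy.

To address residence, I should cut thin transverse sections and image them with a 1.3 to 1.4 NA oil objective, which gives roughly 0.2 to 0.25 µm lateral resolution across the fibril. Because α-actinin marks only Z-discs, a myosin or actin stain would define the full fibril better. Distinguishing protein within a fibril from protein on its surface may still require super-resolution imaging or immunogold electron microscopy.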